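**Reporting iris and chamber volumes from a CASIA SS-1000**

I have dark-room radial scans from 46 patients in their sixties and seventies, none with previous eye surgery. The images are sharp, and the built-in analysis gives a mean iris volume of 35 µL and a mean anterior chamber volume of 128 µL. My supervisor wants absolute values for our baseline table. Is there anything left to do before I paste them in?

Pasted as is, your iris mean would probably be 7-10% too low. Even on sharp images, automatic outlines routinely cut off the root and pupil margin. On every slice, extend the iris to the ciliary body junction and pupil edge, fix the posterior surface, angle recess and lens boundary, then recompute. The chamber reads only about 1% high.

If editing is impossible, add 3-3.5 µL and report roughly 38-38.5 µL as an estimate. That offset has limited support and may depend on software version, so check it against hand-corrected scans when you can.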